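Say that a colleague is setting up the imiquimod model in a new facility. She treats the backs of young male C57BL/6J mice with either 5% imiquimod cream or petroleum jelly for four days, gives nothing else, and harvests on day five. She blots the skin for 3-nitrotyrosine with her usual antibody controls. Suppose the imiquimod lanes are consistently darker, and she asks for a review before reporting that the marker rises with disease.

Most people would divide each whole lane by its GAPDH band and compare the two groups as collected, and that is the correct analysis here.

A day-five harvest can mislead when the aim is to see what tempol does to this marker. After a tempol injection, the signal in inflamed skin drops within 30 minutes and regains its diseased level by the following day. Such an experiment needs skin taken about half an hour after dosing, with saline controls on the same clock.

Her mice receive only cream or petroleum jelly. She is measuring the rise caused by the disease itself, which ordinary endpoint collection detects. Her schedule therefore fits her question, and the samples she has are the ones she needs.

She should plot one normalized value per mouse, express the values relative to the petroleum jelly mean, and run her planned two-group comparison. With the ratios bearing out the darker lanes, she should report that imiquimod raises the skin 3-nitrotyrosine signal at day five.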